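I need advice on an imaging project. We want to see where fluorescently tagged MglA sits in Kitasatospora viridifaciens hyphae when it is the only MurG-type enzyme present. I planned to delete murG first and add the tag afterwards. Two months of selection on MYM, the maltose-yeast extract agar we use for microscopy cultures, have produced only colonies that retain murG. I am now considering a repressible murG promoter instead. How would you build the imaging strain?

I would try the clean deletion again before building a depletion strain, where leftover MurG could confuse your images. Your imaging medium need not be your selection medium. This mutant can fail to emerge on MYM even though, once made, it forms normal hyphae there.

Introduce the construct into the untagged parent and select at 30°C on L-phase medium (LPMA), with its 20% sucrose. If mating is poor on it, mate on standard agar and transfer the cells for selection. Expect to wait a week or two. Above all, do the restreaking and backbone-loss screen on LPMA, because that is when cells actually lose murG.

Verify by sensitive PCR that no intact copy persists. Then return the mutants to MYM straight away, as long exposure to sucrose can favour cells that multiply without walls. Confirm hyphal growth, add your tag, and check that growth remains normal.

Nobody has established why LPMA helps, and suppressors have not been ruled out. Run MYM selection alongside it, and image several independently derived strains.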